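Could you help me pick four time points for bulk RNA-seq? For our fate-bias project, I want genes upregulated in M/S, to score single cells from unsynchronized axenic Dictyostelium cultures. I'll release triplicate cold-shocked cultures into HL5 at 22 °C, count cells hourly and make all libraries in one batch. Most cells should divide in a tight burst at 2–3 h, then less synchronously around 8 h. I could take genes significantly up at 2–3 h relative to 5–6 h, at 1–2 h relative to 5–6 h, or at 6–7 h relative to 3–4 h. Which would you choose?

An hourly count registers cells that have finished separating. A library registers transcripts present at a given time after rewarming. To build your score, you need differences in those transcripts to reflect cycle position in cells that were never chilled.

Does the tight burst at 2–3 h establish that? It shows synchronized division, but those cells are also recovering from cold, restarting growth and clearing stress transcripts. They may even divide using products made before or during the arrest, without a normal wave of M/S transcription. Comparing 2–3 h with 5–6 h therefore risks selecting recovery genes while missing cycle genes. In a fate-bias project, that could make a metabolic or stress association look like a cycle effect. Triplicates and one library batch handle noise and batch differences, but every replicate shares the recovery.

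Would 1–2 h be better? It allows for transcripts rising before cells separate, but sits even closer to the shock, so the same problem remains.

The 6–7 h window precedes a division that cells prepare for after hours of growth at 22 °C. Transcription there should better resemble that in your unsynchronized cultures. Is it too early for S phase? Axenic Dictyostelium has little or no G1, with a short S directly after mitosis, so transcripts for both should accumulate ahead of the count increase around 8 h. At 3–4 h, most cells should be entering or already in the long G2, making a reasonable baseline.

There are costs. Lingering S-phase transcripts at 3 h could hide some genes, and weaker synchrony in the second round will shrink fold changes. Both mainly reduce sensitivity, which is tolerable because a score needs a specific gene set more than a complete one. Fading cold responses, meanwhile, would decline across this comparison and so stay off your upregulated list. Genes rising with renewed growth remain a risk, though a smaller one with both windows removed from the initial rewarming.

I would sample at 3, 4, 6 and 7 h and take the genes significantly up at 6–7 h relative to 3–4 h.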